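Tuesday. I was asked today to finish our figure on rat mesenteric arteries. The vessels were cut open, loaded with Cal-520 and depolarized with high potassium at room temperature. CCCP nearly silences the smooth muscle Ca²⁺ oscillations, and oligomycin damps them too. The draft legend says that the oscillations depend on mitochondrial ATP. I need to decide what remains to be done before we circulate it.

First I must repeat each drug with a mitochondrial antioxidant. Synthase blockade can raise reactive oxygen species (ROS), which can damp oscillations themselves, so much of our apparent ATP effect could be oxidative.

I need six groups: vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with or without MitoTEMPO (10 µM). Every artery gets a recording before and after treatment. Dividing each F/F₀ trace by its asymmetric least squares baseline will isolate the spikes. I'll express inhibition as 1 − after/before and test the antioxidant's effect with Welch's test, using one value per rat in unpaired groups.

Alongside that, I'll image total ROS and superoxide, with pyocyanin as the positive control and N-acetylcysteine as the negative. TMRE will show whether only CCCP depolarizes mitochondria.

If MitoTEMPO protects spiking against oligomycin but not CCCP, the legend must change: ROS contribute to the former, and depolarization probably explains the latter. Before attributing leftover inhibition to ATP, I need to confirm that ROS stayed down and assay ATP. Findings elsewhere are mixed, so I won't assume rescue until I see it.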